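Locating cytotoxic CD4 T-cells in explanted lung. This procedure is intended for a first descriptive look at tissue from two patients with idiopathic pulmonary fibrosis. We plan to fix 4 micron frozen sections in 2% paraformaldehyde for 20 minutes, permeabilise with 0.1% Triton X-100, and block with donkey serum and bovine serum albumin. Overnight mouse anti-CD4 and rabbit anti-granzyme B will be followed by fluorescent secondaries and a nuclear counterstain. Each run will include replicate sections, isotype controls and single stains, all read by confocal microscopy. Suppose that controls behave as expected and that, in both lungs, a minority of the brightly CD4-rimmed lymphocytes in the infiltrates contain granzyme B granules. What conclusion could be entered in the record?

Let's ask what else could look like a CD4 rim around granzyme B granules. Macrophages carry CD4 and autofluorescent granules, but they are larger and dimmer for CD4, and our controls would reveal their autofluorescence. Plasmacytoid dendritic cells are closer mimics because they can contain granzyme B. However, they are usually sparse and less brightly CD4-positive, so they are unlikely to account for all these cells in both lungs. Adding CD3 later would confirm the lineage.

Could the granules belong to a neighbouring CD8 or natural killer cell? In a crowded infiltrate, occasionally they could. But we have thin sections and confocal optics, so repeatedly finding granules inside a complete rim, beside that cell's nucleus, is hard to explain by overlap. Single stains also cover bleed-through.

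We can therefore record: "In explanted lungs from both patients with idiopathic pulmonary fibrosis, a minority of CD4-bright lymphocytes within infiltrates contained granzyme B granules, consistent with CD4 T-cells of cytotoxic phenotype." That is a sound descriptive finding, which leaves killing activity, disease specificity and frequency across patients for later work.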